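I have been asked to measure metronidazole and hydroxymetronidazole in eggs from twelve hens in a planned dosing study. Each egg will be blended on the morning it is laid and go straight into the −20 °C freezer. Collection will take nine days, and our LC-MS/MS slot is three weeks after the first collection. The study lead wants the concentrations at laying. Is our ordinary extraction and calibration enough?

The wait is what I need to think about, because these residues disappear from refrigerated homogenate of dosed hens' eggs. A month at 4 °C typically takes more than half the metronidazole and about three quarters of the metabolite. An internal standard added at extraction would arrive too late to account for that. If these tubes were going to spend weeks in a fridge, I could report positives only as minimum values, and negatives would settle nothing.

But they go to −20 °C on the morning of laying, and both compounds are stable there for a month. Does the oldest tube fit within that time? The first day's egg will have waited three weeks, and all the others less, so every sample qualifies.

That leaves me no storage loss to correct and no reason to change the method. I will keep the booking, thaw the tubes on the day of extraction, add internal standards and calibrate as usual. Then I will report the measured values as the concentrations at laying.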